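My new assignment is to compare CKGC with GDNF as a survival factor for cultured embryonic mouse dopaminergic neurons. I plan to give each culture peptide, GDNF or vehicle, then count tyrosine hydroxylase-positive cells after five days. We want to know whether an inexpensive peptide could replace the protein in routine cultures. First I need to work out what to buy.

The sequence alone would probably get me uncapped CKGC, which is reported to be severely damaging to cells and could lose this comparison unfairly. I need it N-acetylated and C-amidated, with the certificate showing both. That form sustains these neurons at 20–50 μM and, at higher doses after dithiothreitol pretreatment, protects a human T-cell line from Fas-triggered apoptosis.

Any uncapped vial would first have to be tested alone, leaving viability near 90% of matched vehicle or above by ATP and dead-cell staining. I will buy capped peptide and compare 20 and 50 μM with GDNF.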